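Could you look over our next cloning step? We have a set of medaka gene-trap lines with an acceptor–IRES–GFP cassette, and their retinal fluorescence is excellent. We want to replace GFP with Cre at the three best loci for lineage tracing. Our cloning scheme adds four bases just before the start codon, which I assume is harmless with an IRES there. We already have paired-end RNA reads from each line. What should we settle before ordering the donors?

First establish whether the IRES survives splicing. A cryptic acceptor just before GFP can remove it despite excellent fluorescence, and four extra bases could then put Cre out of frame.

Search both read orientations for a genome-absent stretch at GFP's start, requiring GFP mates. Searching at the intended acceptor would miss bypassed transcripts. Follow each hit upstream until cassette sequence ends, trim, and map the host exon.

Evidence for bypass is limited, so check all three lines. Wherever it occurs, preserve the acceptor actually used and the existing reading frame in your donor.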